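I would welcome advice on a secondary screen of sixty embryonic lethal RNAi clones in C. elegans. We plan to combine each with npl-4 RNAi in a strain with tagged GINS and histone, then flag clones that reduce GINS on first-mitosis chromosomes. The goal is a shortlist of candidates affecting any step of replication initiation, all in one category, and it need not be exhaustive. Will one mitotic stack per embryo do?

Yes, it will. Mitotic loss becomes misleading when it is used to say that a gene assembles the CMG helicase, because depleting the activator SLD-2 can give the same appearance. Separating those roles calls for movies beginning at meiosis II. Your list takes every initiation step together, so a clone belongs on it whether it disrupts assembly or activation. I would run the screen as follows.

1. Feed L4 worms a fixed ratio of candidate and npl-4 bacteria. Feeding for 48 hours at 20 °C is a reasonable starting point. Use empty-vector bacteria in place of the candidate for the baseline, so that npl-4 RNAi is diluted equally.

2. Check that baseline embryos retain GINS on their mitotic chromosomes in every batch. If unloading has not been blocked, dim chromosomes tell you nothing about the candidate.

3. Include dnsn-1 with npl-4 RNAi as a positive control, to show that the day's feeding and imaging can reveal a loss.

4. Find embryos in first mitosis using the histone channel, and take one stack each at constant settings. Sample several mothers per clone, since RNAi strength varies between animals.

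5. Outline the chromosomes from the histone image, measure GINS within the outline, and subtract nearby background. Compare each clone with the same day's baseline, with clone names hidden during scoring.

6. Repeat the apparent hits on fresh plates and confirm the identity of their inserts. Look at overall GINS fluorescence too, so that you notice any clone that merely lowers reporter expression.

Some activation defects may retain mitotic GINS and escape the screen, which is acceptable for a list that need not be complete. Go ahead with single stacks, and list each clone with reproducible chromosomal loss as a candidate initiation factor.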